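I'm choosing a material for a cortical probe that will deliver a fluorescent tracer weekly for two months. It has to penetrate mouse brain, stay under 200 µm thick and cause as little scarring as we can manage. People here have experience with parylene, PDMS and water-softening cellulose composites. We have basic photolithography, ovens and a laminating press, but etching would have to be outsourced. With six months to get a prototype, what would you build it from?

I'd use the water-softening cellulose composite, such as cellulose nanocrystals in PVAc. It is stiff enough to insert dry, softens in tissue to reduce chronic scarring, and needs no etching.

- Cast two layers about 50 to 60 µm thick, one on a PDMS mold made from an SU-8 master with a channel around 50 µm wide and 30 µm deep. Go no wider, since the softened roof can stick to the floor once implanted. A lid this thin may need a narrower channel.
- Dry thoroughly, then press both layers on their molds at 90 °C for an hour before peeling. Unpressed channels can lose half their depth or more during soaking and bonding.
- Soak overnight and laminate with light pressure, starting at 50 °C for 15 minutes. Section samples to check for collapse.
- Cut a pointed shank about 200 µm wide and only as long as needed. Measure it soaked, since swelling counts against your limit.
- Redry, add a sealed port, use ethylene oxide with thorough aeration, and insert promptly before it softens.

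Bond survival and channel collapse are the main risks, so start a two-month soak in 37 °C saline early, with weekly tracer injections to reveal leaks, blockage or uptake by the walls. Practise insertion in 0.6% agarose.

If the channel isn't reliable by month three, embed fine polyimide or fused silica tubing in the composite, accepting some extra stiffness. Parylene is better if you need a tracer barrier or electrodes, but usually requires etching and insertion support. PDMS is softest, but needs a shuttle and absorbs hydrophobic dyes.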